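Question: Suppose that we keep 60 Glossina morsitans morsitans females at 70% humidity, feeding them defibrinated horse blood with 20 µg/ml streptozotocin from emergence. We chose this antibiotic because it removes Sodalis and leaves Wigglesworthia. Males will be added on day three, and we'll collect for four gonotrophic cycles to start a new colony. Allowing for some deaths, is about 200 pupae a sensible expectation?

Best answer: Your arithmetic assumes that a drug which discriminates between two microbes is also harmless to the creature carrying them. Those are separate properties. Keeping an indispensable symbiont removes one cause of infertility, but the host's organs are still exposed to the compound and can fail on their own account. Here the organs at stake are the ovaries, and multiplying by four cycles will greatly overstate their output.

Expect no more than 60 pupae, and possibly far fewer. Across 2.5–20 µg/ml, streptozotocin makes these flies' ovaries waste away, and deposition ends after the first cycle. Wigglesworthia remains at its usual density throughout. Direct toxicity is the probable explanation, although the mechanism is unknown. Neither a good first collection nor a symbiont assay would alert you.

Cut the concentration fortyfold, to 0.5 µg/ml, and include it in every meal, about 48 hours apart, continuing while the females reproduce. At that level they stay fecund and still produce offspring without Sodalis. Run an untreated cage and compare larvae per surviving female in each cycle, paying particular attention to the second. Keep every pupa, labelled by cycle, and judge clearance in the offspring by exochitinase qPCR and microaerophilic culture. Start the colony by intercrossing the cleared cohorts on drug-free blood.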